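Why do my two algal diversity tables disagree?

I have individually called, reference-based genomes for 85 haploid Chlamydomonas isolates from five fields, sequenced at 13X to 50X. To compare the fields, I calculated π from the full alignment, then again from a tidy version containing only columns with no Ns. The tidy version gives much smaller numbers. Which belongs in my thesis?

Neither is ready. Polymorphic columns are especially likely to contain an N, and 85 isolates provide 85 chances, so tidying leaves mostly conserved, reference-like sequence. The full alignment retains that variation, but its shallow isolates understate their differences.

Restore the columns and drop isolates. Find the depth at which distance to the reference stops climbing, and recompute π from isolates above it, scoring every pair over whichever bases both have called. A field lacking two such isolates gets only a relative value, measured against equally shallow isolates from your best-sampled field.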